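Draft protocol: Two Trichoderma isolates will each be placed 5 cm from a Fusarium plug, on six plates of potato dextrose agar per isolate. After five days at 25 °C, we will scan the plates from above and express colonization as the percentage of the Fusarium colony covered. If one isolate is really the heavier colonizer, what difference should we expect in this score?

Comments: The draft treats a footprint as a measure of bulk. A footprint grows only when something claims new visible ground, so it stays unchanged when material accumulates on ground already held, or under a cover.

Your heavier colonizer might do either, since Trichoderma can form a denser layer over the same area or penetrate Fusarium along the agar. The score might separate the isolates, but it could equally show little or no difference despite a real one. Its size can't be predicted, and a tie would not justify writing that they colonize equally. Keep the scans as a secondary record, and count Trichoderma DNA in the complete colony as follows.

1. Collect all mycelium within the Fusarium outline, including the overgrowth and the underside. Do not substitute a plug.
2. Weigh, freeze and homogenize each plate's harvest, and extract a weighed portion.
3. Run absolute qPCR with Trichoderma-specific primers, ideally for a target present once per genome in both isolates.
4. Fit Cq = a + b × log10(copies) to tenfold standards, and calculate copies per reaction as 10^((Cq − a)/b).
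5. Multiply by the dilution factor, by elution volume/template volume and by harvest mass/extracted mass, then compare log10 copies per colony between isolates.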